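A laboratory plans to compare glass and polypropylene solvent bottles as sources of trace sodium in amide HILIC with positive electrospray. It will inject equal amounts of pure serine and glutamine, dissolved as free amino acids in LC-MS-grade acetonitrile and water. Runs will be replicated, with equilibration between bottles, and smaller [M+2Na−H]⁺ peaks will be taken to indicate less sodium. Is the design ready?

An adduct is being used to gauge one of its own ingredients. That can fail when the ingredient is abundant enough to impair detection, since removing it then improves the response. With plasma, taking out over 90% of the sodium can enlarge the adducts of these late, polar amino acids, probably by relieving suppression from the broad sodium band.

Such a band requires a heavy load of salt in the injection. These samples contain only free amino acids and clean solvent, so there is no band to remove. At trace levels, sodium supply limits adduct formation, and the ordinary reading holds. The laboratory should run the comparison as designed, keep the source settings constant, and choose the bottles that give consistently smaller adduct peaks.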